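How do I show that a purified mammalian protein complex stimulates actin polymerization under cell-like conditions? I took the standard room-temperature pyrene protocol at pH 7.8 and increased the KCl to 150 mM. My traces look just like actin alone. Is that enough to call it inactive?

No, because extra salt weakens electrostatic binding, and you have left out the warmth and lower pH that promote assembly. Run at 37 °C, pH 7.0 (adjusted warm) and 100 mM KCl together, dividing the maximum slope by that of identically treated actin. Also test 25 mM KCl, pH 7.8 and 20 °C to see whether your preparation works at all. Activated talin-vinculin can look dead in cool, salty buffer yet nucleate well in the warm, neutral one. Other complexes may not recover, so check yours before working back toward 150 mM.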